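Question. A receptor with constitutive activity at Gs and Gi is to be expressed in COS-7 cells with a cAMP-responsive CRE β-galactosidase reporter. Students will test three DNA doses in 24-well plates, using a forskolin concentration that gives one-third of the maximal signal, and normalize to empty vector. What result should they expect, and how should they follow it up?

Model answer. Saturation is not the concern, because the reporter has plenty of room to move either way.

The difficulty is that one quantity stands for two competing processes, so only their difference survives measurement. In crawling worms, total bending can similarly stay level while undulation increases and turning declines. Here Gs supplies the increase and Gi the decline, and both grow with receptor dose. The response will probably understate each, perhaps suggesting a failed construct. Its sign in COS-7 cells cannot be predicted from these facts.

A rise, a fall and no change are all compatible with dual coupling, depending on background cyclase stimulation. The students should repeat the titration with no forskolin, their submaximal concentration and a high one, initially 50 µM, looking for a switch from stimulation to suppression. They should then disable the pathways one at a time. Pertussis toxin at submaximal forskolin should expose Gs stimulation, and Gαs/olf knockout should expose Gi suppression, provided a usable forskolin response remains.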